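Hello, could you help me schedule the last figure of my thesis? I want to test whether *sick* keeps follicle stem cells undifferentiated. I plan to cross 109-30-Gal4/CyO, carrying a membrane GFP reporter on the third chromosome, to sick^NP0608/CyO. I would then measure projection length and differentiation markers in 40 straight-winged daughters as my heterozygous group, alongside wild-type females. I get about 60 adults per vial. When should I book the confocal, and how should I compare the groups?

Build the figure around adult-restricted *sick* RNAi, and hold the booking until that cross is producing flies. Your intended heterozygotes would actually have two mutant copies. The 109-30-Gal4 insertion is in *sickie* (*sick*) and fails to complement the lethal NP0608 allele. You would get approximately no daughters to dissect, although the usual ratio promises a third of the brood with straight wings.

1. Check your stock's provenance. If it is uncertain, recover the insertion site by splinkerette PCR, using a BstYI genomic digest, adaptor ligation, two rounds of nested PCR and sequencing. Also cross 109-30 and an independent *sick* Gal4 insertion separately to a reporter, and look for matching patterns.

2. Keep your original cross only as a small complementation test. Normal viability would give an all-curly brood of n with probability (2/3)^n. If you find none straight among 150, the 95% upper bound is about 3/150, or 2%. The lethal stage and escape rate are not established, so don't plan around survivors. Any substitute allele needs its own test.

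3. Combine the driver and reporter with UAS-*sick* RNAi and temperature-sensitive Gal80. Rear at 18 °C and shift adults to 29 °C. Marked RNAi clones are an alternative.

4. Pilot that cross before expanding it. With both parents over CyO, the useful fraction is f = v/(2 + v), where v is survival relative to curly siblings. You need 2N/(Af) vials for N females at A adults each. Your numbers give four vials per genotype at full viability, and more if other transgenes segregate.

5. Replace the wild-type comparison with flies carrying the same driver, reporter and Gal80 plus a control RNAi, shifted identically. Otherwise, knockdown is confounded with the driver's own impaired *sick* copy.

6. Book imaging once the pilot establishes timing. Score blind and treat each female as a replicate. Effective knockdown should shorten projections and increase differentiation markers.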